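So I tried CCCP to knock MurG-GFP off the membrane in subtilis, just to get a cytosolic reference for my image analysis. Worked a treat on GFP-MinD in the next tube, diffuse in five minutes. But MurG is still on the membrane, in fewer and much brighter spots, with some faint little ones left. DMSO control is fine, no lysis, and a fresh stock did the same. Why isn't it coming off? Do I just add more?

Don't add more. Your MinD result shows the CCCP worked. MinD's amphipathic helix needs the membrane potential to bind well, but MurG can stay attached without it.

MurG prefers fluid lipid regions. Depolarization clusters MreB, which is thought to gather some of those regions into large patches while leaving others intact. That gives bright spots beside faint little ones with valinomycin, and CCCP is probably doing the same. To check, stain with Nile red after CCCP, or beforehand with the fluid-domain dye DiIC12, and look for overlapping foci, with a GFP-only sample to exclude bleed-through.

For a cytosolic reference, use free GFP in the same background, ideally induced to similar brightness and imaged with the same settings. Your CCCP-treated GFP-MinD images will do as a stopgap, though some may remain membrane-bound. Keep the MurG images too, as they make a handy example of clustering for testing your analysis. Score large foci, small foci and cytosolic signal separately, since cell wall drugs such as vancomycin also give large foci and the difference lies in the remaining signal.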